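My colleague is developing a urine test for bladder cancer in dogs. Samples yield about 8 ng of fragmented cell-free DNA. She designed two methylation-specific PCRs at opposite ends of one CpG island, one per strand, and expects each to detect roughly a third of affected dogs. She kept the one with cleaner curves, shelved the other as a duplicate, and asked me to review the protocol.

Run both assays and count the island as positive if either amplifies. Fragmentation and bisulfite conversion give them separate, scarce templates, so they can catch quite different dogs. For detection rates a and b, calculate the independence value U = a + b − ab, then forecast M + 0.7(U − M), where M is the better rate. Her one third becomes nearly one half. Repeat this for unaffected dogs, because false positives accumulate too. The 0.7 is a tentative figure from human urine, so check both forecasts on real canine specimens.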